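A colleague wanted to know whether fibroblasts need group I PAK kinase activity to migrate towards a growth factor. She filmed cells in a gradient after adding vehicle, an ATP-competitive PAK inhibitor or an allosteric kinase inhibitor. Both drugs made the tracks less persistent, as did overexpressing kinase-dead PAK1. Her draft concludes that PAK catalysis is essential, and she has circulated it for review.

Test whether the defect survives PI3K co-inhibition before claiming this. In fibroblasts, inactive PAK appears to accumulate as a scaffold that overdrives PI3K, so all three treatments could share one on-target gain of function.

Labs disagree, and PAK inhibitors lower phospho-AKT in some cancer lines, so first check phospho-AKT, cortactin rings and spreading in these cells. Then compare vehicle, PAK inhibitor, 10 µM LY294002 and both, with and without the gradient. Provided the gradient response survives LY294002 alone, restored persistence means that PAK catalysis is dispensable for it while PI3K is inhibited.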